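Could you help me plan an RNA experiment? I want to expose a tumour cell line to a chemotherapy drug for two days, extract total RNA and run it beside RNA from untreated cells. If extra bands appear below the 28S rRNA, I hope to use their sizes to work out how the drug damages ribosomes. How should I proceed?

Your mechanism would rest on band shape, which infection can change. In doxorubicin-treated A2780 cells, clean cultures give a diffuse rRNA smear, while Mycoplasma turns the pattern into a few sharp bands. That is not established for other lines or drugs, but testing is cheap. Run a Mycoplasma PCR, with positive and negative controls, on the culture supplying your RNA. If it is positive, repeat in never-infected cells, or cured cells that retest negative. If it is negative, interpret the treatment-dependent pattern you get, taking a smear as seriously as bands.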